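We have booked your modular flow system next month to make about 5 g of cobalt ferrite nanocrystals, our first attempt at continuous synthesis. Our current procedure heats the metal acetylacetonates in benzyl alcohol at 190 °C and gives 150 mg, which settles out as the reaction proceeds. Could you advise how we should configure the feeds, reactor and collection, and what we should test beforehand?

I would use one premixed feed and a segmented flow, because a product that settles in your flask is likely to block a plain coil.

Keep your batch concentration if it stays dissolved, or start with 0.10 M iron and 0.05 M cobalt acetylacetonates in benzyl alcohol. Filter it and keep the reservoir and lines at about 50 °C. At 70% yield, 5 g needs roughly 600 mL.

Add nitrogen at a tee, then use a PFA coil of about 2 mm bore at 190 °C, checking the fittings' temperature rating. A 60 mL coil with 1 mL/min of feed and 0.3 mL/min of nitrogen gives around 25 minutes, allowing for gas expansion and solvent vapour, and ten hours of collection. Run the cooled outlet downhill into a vented bottle under extraction, without a back pressure regulator, which would trap solids. Separate magnetically or centrifuge, then wash with ethanol.

Beforehand, check that the feed stays clear for a day, and heat small portions rapidly for 10, 20, 40 and 60 minutes, comparing yield and XRD. If conversion is slow, several larger batches may be easier. If solids stick to the walls, try oleic acid, provided you can accept capped particles.

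Reserve your first session for a one-hour trial, and keep fractions separate until checked. If conversion is fast but the coil clogs, try water instead of nitrogen and let it boil, with the outlet secured and shielded. Steam appears to keep the droplets moving in ceria synthesis, but may not suit ferrite. It sharply shortens residence time, so recheck yield, phase and size.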